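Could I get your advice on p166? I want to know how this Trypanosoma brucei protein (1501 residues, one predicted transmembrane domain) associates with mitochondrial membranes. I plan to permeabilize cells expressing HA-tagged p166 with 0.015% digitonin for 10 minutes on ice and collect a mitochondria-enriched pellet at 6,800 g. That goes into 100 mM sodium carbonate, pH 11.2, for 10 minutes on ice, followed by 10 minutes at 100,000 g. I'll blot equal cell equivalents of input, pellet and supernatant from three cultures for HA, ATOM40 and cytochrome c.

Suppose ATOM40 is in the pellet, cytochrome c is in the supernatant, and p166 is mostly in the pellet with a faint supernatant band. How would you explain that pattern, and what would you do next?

Your controls show that the extraction separated the two classes properly: membranes carrying ATOM40 sedimented, while peripheral cytochrome c was released. p166 is following the integral marker.

The alternative worth weighing is that p166 pellets without being in a bilayer. It is a large protein of the tripartite attachment complex, and aggregates or a surviving protein scaffold would also sediment at 100,000 g. Neither marker tests for that. To overturn the reading, though, most of the p166 would have to remain in large, membrane-independent particles at pH 11.2, which disrupts many protein contacts, and its predicted transmembrane segment would have to be unused. That is possible, but less likely than the anchor that both sequence and fractionation suggest. The faint supernatant band is unsurprising, because single-pass proteins with large soluble domains are often partly extracted.

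I would read this as p166 being an integral membrane protein, probably anchored by its predicted segment. Next, I would delete that segment and repeat the extraction, checking that the truncated protein still reaches mitochondria. A shift into the supernatant would tie carbonate resistance to the anchor. If it stays in the pellet, float the carbonate-treated material through a density gradient, where embedded protein should rise with ATOM40 and aggregates should stay behind. Carbonate cannot tell you which membrane is involved, so follow with protease protection during stepwise outer-membrane opening, using intermembrane-space and matrix markers to locate the tagged end.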